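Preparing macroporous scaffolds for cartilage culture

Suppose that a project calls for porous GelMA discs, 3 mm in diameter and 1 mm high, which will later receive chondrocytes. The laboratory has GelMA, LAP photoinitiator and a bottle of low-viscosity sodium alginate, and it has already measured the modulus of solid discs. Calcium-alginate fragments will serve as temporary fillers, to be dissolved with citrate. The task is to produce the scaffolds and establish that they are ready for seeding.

Dissolving a filler and removing it are separate events. Citrate frees alginate chains from one another, but they must then diffuse through the cured matrix. A low-viscosity grade may still be about 170 kDa, apparently long enough to stay trapped through days of washing. Chains near 16 kDa can leave a thin disc in about two days.

The decisive operation thus comes first. Heat a covered, stirred solution of 20 mg/mL alginate in water at 80 °C for three days. Dialyze it against water with a 3.5 kDa membrane, as a 12–14 kDa membrane may let the short chains through. Then freeze-dry it, which takes 8–10 days for 20 g and less for smaller batches.

To form the fragments, redissolve the product at 20 mg/mL, gel it in 13 mg/mL calcium chloride and blend for 30 seconds. Spin gently for five minutes and keep the pellet. Combine it with 10% w/v GelMA containing LAP, using 16 g of wet fragments for each gram of dry GelMA. Cast a 1 mm layer, hold it at 5 °C for 15 minutes and expose it to 365 nm light at 10 mW/cm² for ten minutes.

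Incubate the discs at 37 °C for 48 hours in phosphate-buffered saline containing 55 mM sodium citrate, and rinse before seeding. Had cells been embedded, the limit would be 20 minutes, with residue accepted.

Expect the modulus to drop more than tenfold even if removal is incomplete. Judge clearance instead from pilot discs containing fluorescein-labeled alginate, imaged centrally before and after incubation beside undegraded controls. Persistent signal calls for longer leaching and a chain-length measurement. Assess pore interconnection separately.

This verification is necessary because experience across laboratories is inconsistent. The supporting evidence is qualitative, covers only small discs of one formulation and leaves trace residue possible.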